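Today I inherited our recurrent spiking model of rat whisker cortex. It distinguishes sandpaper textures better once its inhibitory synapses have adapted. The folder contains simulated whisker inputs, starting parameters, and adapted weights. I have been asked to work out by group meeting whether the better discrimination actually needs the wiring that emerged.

Could extra inhibition be enough? Shuffling won't tell me, since it could strand heavily driven cells with weak inhibition and break the model regardless.

I need a network that never learned. I'll sample the starting weight distribution, rescale inhibition until the excitation/inhibition balance equals the adapted model's, and keep plasticity off. After checking that both fire similarly, I'll fit fresh decoders and test unseen trials.

If my control recovers almost everything, these textures don't require learned wiring. A consistent shortfall would suggest wiring helps. Finer textures will need checking separately.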